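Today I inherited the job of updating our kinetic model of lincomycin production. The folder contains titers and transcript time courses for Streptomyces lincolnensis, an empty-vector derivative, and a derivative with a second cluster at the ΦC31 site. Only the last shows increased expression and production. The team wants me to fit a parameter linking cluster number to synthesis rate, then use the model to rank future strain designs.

What would that parameter actually measure? The second cluster sits in a different part of the chromosome, so fitting titer against copy count would assign any benefit of that position to dosage. Every ranking would inherit the error. The transcripts cannot help me choose, since either cause could raise them.

I need a strain whose only cluster is at ΦC31. I will request a native deletion covering everything on the construct, including regulatory and resistance genes, and confirmation that production stops. After reintegration, we will verify number and location and ferment several independent clones alongside the other strains.

With E for empty-vector titer, R for relocated and D for two-copy, I can assign R − E to the move and D − R to also having the native cluster. R might stay at E, supporting dosage, or reach D, meaning that moving suffices, though precursors could be capping both.

Relocation gains have little evidence behind them and have not appeared in every lab, so I must measure ours. Until then, I will label the parameter as a combined effect of number and context.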